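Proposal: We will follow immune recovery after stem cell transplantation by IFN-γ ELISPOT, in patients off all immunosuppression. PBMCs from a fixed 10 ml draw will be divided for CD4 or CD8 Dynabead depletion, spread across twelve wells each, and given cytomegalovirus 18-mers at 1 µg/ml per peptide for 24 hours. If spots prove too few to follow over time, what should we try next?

Review: Suppression by drugs is the obvious suspect, but these patients will be taking none. I would look instead at the compromises made to serve two populations. Dividing a sample and discarding from each part loses responders, and an intermediate stimulus may suit neither population. You discard half of each subset, and your dose is below the roughly 3 µg/ml that CD8 cells need with 18-mers. Sparse spots could thus be misread as slow recovery.

Run the whole sample through one anti-CD8 separation and plate both fractions, doubling the responders in each well. CD8 cells left on the beads need no extra presenting cells to roughly equal CD4-depleted PBMCs. Give them 3.3 µg/ml per peptide. Leave CD4 cells unbound and give them 0.33 µg/ml, since capture and the higher dose each appear, from very few samples, to remove about two thirds of their spots. Sensitivity near the detection limit is uncertain, so first compare bound CD8 cells with CD4-depleted PBMCs from equal starting numbers, including some weak responders.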